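Read hastily, unequal RNA from two X chromosomes proves that most cells use one copy. However, some samples show imbalance on other chromosomes as well, possibly because material from different individuals is mixed. Including them overstates the cells' preference.

Likewise, a high ALPS index on a brain scan suggests brisk water movement beside vessels. Nerve fibres running across the region in the same direction also raise it, even where the standard map looks clean. Both numbers absorb something unintended.

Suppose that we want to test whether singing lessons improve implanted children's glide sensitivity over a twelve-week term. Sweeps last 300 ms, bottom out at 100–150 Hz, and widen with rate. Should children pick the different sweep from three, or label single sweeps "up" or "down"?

Here too an incidental quality varies and can leak into the result. Like background imbalance or stray fibres, pitch height inflates a count: high sounds, including steep falls, get called "up" despite roving. Children who merely unlearn that habit would appear to hear better. Use odd-one-out, which lets us match height without excluding data.

1. Give all three sweeps in a trial one frequency range.
2. Play the reference, then its copy and reversal in random order.
3. Test from 0.17 to 11 octaves/s, expecting thresholds around 2.5.
4. Fit each direction with a lapse prior of 0 ± 30%, and compare thresholds at d′ = 0.77.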